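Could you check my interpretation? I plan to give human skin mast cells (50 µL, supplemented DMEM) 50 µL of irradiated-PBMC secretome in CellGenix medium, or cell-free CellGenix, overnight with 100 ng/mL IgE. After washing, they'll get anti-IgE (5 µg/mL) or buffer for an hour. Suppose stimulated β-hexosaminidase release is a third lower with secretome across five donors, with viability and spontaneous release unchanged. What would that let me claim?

β-Hexosaminidase is stored in mast cell granules and is released when they fuse with the plasma membrane. Overnight IgE loads FcεRI, and anti-IgE then cross-links those receptors to trigger release. Expressed as a percentage of total enzyme in supernatant plus lysate, the signal measures degranulation while allowing for differences in cell number and granule content. Washing before stimulation also removes most of the secretome, leaving little to interfere with the anti-IgE or the enzyme reaction.

Half of the overnight culture is CellGenix, which could plausibly make the cells more or less responsive than they would be in DMEM alone. To produce your difference, though, it would have to be present unequally in the two groups. Both receive 50 µL, with the same dilution of DMEM and its supplements, so any effect of that base medium is already included in the control. Cell-free CellGenix is the right comparator, and the reduction can be attributed to its conditioning by the irradiated PBMCs.

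Unchanged viability argues against the cells simply being killed, and unchanged spontaneous release argues against a leaky or already activated population. Treat each donor as one paired observation, and report the five pairs along with the mean reduction and its confidence interval.

If the decrease is consistent across donors, you can claim that overnight exposure to irradiated-PBMC secretome reduces anti-IgE-induced degranulation of primary human skin mast cells by about a third relative to matched medium, without reducing viability or altering basal release. You can also say that the effect persists through washing and the one-hour challenge. Because the secretome is present during sensitization, the claim covers the overall IgE-dependent response, whether the affected step is IgE loading, receptor abundance or downstream signaling.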